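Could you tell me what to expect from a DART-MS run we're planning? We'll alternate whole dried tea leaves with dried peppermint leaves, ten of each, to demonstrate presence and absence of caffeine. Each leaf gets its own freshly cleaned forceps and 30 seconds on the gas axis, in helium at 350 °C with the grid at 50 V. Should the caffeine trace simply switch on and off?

Most people would ask about transfer on the forceps, but a clean pair for every leaf rules that out.

Your samples still share whatever lies downwind of them. When heat and gas flow act on something brittle, small pieces detach, collect further along and keep evaporating their contents. In your case the pieces would be caffeine-rich tea, and they would collect at the inlet. Expect clear tea peaks, but the trace may fail to fall between them, making peppermint appear to contain caffeine.

A leaf looks much safer than a heap of powder, yet held bare it can scorch and contaminate the inlet as well. Either material can be run in filter paper, which keeps the solids in, lets the analytes out and probably spreads the heat.

With gloves on, fold a 7 cm disc into quarters and open it as a cone. Put 10 mg of leaf in the point, clamp it closed, and fix the point on the gas axis. Keep your present settings, staying within 400 °C and one minute if you adjust them. Run an empty cone beforehand and another after the first tea; the two should match.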